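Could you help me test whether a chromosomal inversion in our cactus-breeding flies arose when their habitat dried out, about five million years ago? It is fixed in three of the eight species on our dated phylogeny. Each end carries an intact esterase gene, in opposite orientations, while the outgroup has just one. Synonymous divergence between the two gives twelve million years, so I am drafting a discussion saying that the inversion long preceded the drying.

Redate the inversion before comparing it with climate. On your phylogeny, bracket it between the three carriers' common ancestor and their split from the nearest noncarrier, then ask whether that interval overlaps the drying.

The esterase may have duplicated in tandem after the outgroup diverged, with a later inversion separating and flipping the copies. Such breaks are too common to dismiss by parsimony. Treat twelve million years as an approximate maximum unless aligning the breakpoints reveals shared intergenic DNA and gene fragments, which would suggest that duplication and inversion happened together.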